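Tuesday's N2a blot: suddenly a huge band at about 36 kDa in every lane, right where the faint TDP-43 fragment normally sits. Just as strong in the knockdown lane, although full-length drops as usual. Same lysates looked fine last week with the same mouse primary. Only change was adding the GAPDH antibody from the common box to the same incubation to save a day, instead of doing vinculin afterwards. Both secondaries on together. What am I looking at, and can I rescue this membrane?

That's almost certainly GAPDH, which runs at about 36 kDa and wouldn't change with knockdown. Check the tube's host species.

1. If it's rabbit and your secondaries have different fluorophores, view the channels separately and rescan at lower intensity. The fragment may be readable unless there's bleed-through or cross-reactivity.
2. If it's mouse, or both secondaries are HRP, the signals are superimposed. You can strip, confirm the band is gone with secondaries alone, then reprobe for TDP-43, but GAPDH often lingers and stripping can cost you a faint fragment.

Full-length is still usable if it's well resolved and unsaturated. For fragment numbers, I'd rerun the lysates with vinculin. Cut the membrane at about 70 kDa and probe both halves at once, and you'll still save the day.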